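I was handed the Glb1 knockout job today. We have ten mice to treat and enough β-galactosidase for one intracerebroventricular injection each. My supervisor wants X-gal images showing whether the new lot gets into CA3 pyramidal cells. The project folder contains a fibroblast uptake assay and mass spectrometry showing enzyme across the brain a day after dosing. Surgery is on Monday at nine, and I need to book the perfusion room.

Tuesday is tempting, but what would justify it? Fibroblasts sit directly in the enzyme, and bulk mass spectrometry counts protein wherever it lies. Neither tells me when pyramidal cells will stain. That takes about two days, and on Tuesday I would expect mostly blue vessels even from a good lot.

I will book Wednesday, a full 48 hours after each injection, for six mice, and Friday for four. Friday is my own insurance, because the timing evidence is thin and does not locate the peak.

Will the activity last? Using the fibroblast half-life of roughly nine days, 2^(−4/9) leaves about three quarters after four days. Neurons could lose it faster, but I prefer that risk to looking before there is anything to see.

I need wild-type and untreated knockout slides in the same run, with separate scores for CA3 and vessels. I will also freeze tissue to blot for the mature lysosomal form, about 20 kDa below the precursor. If Wednesday shows only vessels, I will wait for Friday before blaming the lot.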